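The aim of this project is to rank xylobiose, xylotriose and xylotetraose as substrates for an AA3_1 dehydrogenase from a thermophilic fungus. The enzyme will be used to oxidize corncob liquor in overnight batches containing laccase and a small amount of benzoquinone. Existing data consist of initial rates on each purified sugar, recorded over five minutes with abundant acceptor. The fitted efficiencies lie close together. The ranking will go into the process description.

Every existing rate was recorded with one sugar present for a few minutes, whereas the batches contain competing sugars for hours at a lower acceptor concentration. In such conditions longer chains may be favored more than the constants imply, even if separate time courses match. The ranking will therefore rest on a mixture run with the batch acceptor system. We will not presume the outcome, because the precedent is a single enzyme examined largely by semi-quantitative methods.

Reactions will contain 10 mM ammonium acetate, 0.2 mM benzoquinone and 5 mM of each sugar, singly or combined, with three replicates. Dehydrogenase will start at 1 mU per micromole of sugar and laccase at three times that activity. Both will be tripled in the combined reaction to preserve the dose per reducing end.

Provisional sampling times are 1, 3, 7 and 24 hours. A pilot will be used to shift them into the period of partial conversion, as exhausted reactions carry no ranking information.

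All three sugars and all three acids will be determined by hydrophilic interaction chromatography with evaporative light scattering detection and compound-specific quadratic curves. Exhaustive treatment with oligosaccharide oxidase and catalase will supply acid standards. Any rapid screening will use negative-ion electrospray with ammonium chloride, pairing each sugar's chloride adduct with the deprotonated acid 20 m/z lower. The peak-height fraction acid/(acid + sugar) can overstate conversion and will be calibrated chromatographically.

The primary outcome is S = ln(1 − fA)/ln(1 − fB), where f is the converted fraction of each sugar in the mixture. S will be compared with the corresponding kcat/KM ratio, with uncertainty propagated for both. Simple competition predicts constant S, and a trend will prompt reactions spiked with products. No preference will be claimed unless sugar plus acid is conserved at each chain length, since hydrolase contamination could otherwise explain the loss of longer chains.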